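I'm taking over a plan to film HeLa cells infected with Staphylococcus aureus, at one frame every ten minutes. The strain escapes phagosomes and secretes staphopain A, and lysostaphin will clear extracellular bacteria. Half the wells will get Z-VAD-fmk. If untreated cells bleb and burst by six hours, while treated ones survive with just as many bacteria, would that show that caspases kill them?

I would be identifying a pathway from what a single agent abolishes. That fails when the agent also stops another route to the same endpoint, since both losses look alike. Amyloid work offers an example: a chaperone that prevents damaging clusters from forming on fibrils also disarms clusters made elsewhere, giving them a false origin.

In my wells, the other route starts with staphopain A, which promotes blebbing and lysis but isn't needed for early replication. Suppressing it could produce exactly these movies, and I would overrate caspases.

So the answer is no, because Z-VAD-fmk also inhibits staphopain A, at least as purified enzyme. Its reach inside cells is uncertain, but most six-hour lysis depends on that protease, so partial inhibition could matter. I'll add protease-deficient and complemented strains, each with drug and vehicle, and film until the mutant kills enough cells to reveal any protection. Lost protection could still mean caspases acting downstream, so I'll also film caspase knockouts.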